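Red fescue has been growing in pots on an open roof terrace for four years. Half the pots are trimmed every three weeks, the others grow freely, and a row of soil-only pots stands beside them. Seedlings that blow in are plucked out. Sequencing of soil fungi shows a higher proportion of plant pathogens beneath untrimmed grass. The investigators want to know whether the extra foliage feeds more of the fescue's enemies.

Four years outdoors is ample time for moss to establish, and plucking seedlings leaves it there. Each pot may therefore contain several hosts.

Because guild labels ignore host identity, the measured proportion is P = F + O, where F covers plausible fescue pathogens, including generalists, and O covers specialists on other plants. Subtracting treatment means gives ΔP = ΔF + ΔO. The foliage hypothesis concerns ΔF, yet one moss parasite can make ΔP large while ΔF is zero. Soil-only pots cannot separate the terms, since omitting grass also changes the habitat for moss.

Separation requires individual taxa. As ΔP = ΣΔpᵢ, taxon i contributes Δpᵢ/ΔP. Rank these fractions, verify the leaders' identities and hosts, and refit without the dominant taxon to see how much depends on it. Then estimate ΔF by excluding only specialists on other plants. Report each effect size, and recheck diversity, which dominance also influences.

The foliage hypothesis merits testing if a difference remains in F. Host records are imperfect, so confirm doubtful assignments by examining moss and fescue tissues separately.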